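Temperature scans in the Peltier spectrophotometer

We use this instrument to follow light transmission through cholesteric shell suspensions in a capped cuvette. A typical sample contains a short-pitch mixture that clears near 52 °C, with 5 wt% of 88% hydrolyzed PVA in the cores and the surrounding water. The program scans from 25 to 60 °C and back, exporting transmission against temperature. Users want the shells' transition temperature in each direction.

These curves arise because ordered liquid crystal scatters and reflects more light than isotropic material. Droplets left by broken shells also scatter, so a plausible trace cannot prove survival. With 5 wt% of 80–89% hydrolyzed PVA, shells can endure the upward scan and collapse within seconds of reordering.

1. Make shells for this program with 5 wt% of at least 98% hydrolyzed PVA in both aqueous phases, dissolved at 90–95 °C. This should preserve them on the return scan.
2. Prefer 99+% (85–124 kg/mol), because it also removes the anchoring change just below clearing, which could be mistaken for the transition.
3. Approach clearing at about 0.3 K/min to limit thermal lag.
4. Count intact shells under a microscope before and after a pilot scan and each later cycle. Evidence for survival is qualitative, covers one mixture family and does not establish repeated cycling.
5. Reject cooling curves from ruptured samples, because they describe droplets. Raise the hydrolysis before trying another scan rate.
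6. Allow for a shifted final baseline, since intact shells return with randomly oriented helices.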